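A tiny stained balloon, probably escaped cytoplasm, sometimes clings to a grapevine pollen grain. A program counting stained spots records it as another viable grain, so cultivars with many balloons seem to have better pollen than they do.

Biofilm imaging can also flatter a sample. After viruses rupture part of a culture, bacteria lacking biofilm matrix can still aggregate, and their dark masses are measured as biofilm. Both methods accept objects without establishing what they are.

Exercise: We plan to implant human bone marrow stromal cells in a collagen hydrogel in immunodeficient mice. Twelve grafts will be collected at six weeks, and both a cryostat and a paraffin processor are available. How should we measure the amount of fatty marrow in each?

Solution: The tempting measure is clear, round area. Holes would then be our spots or masses, and any pockets of carrier our impostors, making fat seem more abundant. Matrigel grafts can contain such fat-free holes, probably unresorbed gel. Whether collagen does this needs checking, and no size cutoff can be assumed to separate them.

Identify vacuoles before measuring them. Stain for perilipin, and use Oil Red O on frozen sections, including adipose tissue as a control. Measure only rimmed vacuoles supported by lipid staining. Accept cellular cavities as marrow-like only when blood precursors, megakaryocytes and sinusoids distinguish them from inflammatory infiltrate.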